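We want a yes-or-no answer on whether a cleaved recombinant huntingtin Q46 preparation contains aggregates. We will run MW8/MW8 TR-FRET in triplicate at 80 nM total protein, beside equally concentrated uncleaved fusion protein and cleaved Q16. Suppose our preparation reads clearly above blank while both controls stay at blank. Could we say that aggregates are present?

Most people would ask whether unaggregated protein gives the signal, but your two controls address that.

You are using a dilute sample in an unwashed proximity assay. Such assays can miss real material, probably because closely paired antibodies must be seen against free label. With these aggregates, MW8/MW8 TR-FRET needs roughly 40 nM and spans about two log units, which is why quantitative work uses several hundred nanomolar. Picomolar detection requires washed electrochemiluminescence.

Part of your signal may well be lost in that background. However, poor sensitivity misleads when you interpret a blank or measure a decline, and you are supposing a clear positive. It cannot create one. Run the plate at 80 nM as planned and, given that outcome, report that aggregates are present.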